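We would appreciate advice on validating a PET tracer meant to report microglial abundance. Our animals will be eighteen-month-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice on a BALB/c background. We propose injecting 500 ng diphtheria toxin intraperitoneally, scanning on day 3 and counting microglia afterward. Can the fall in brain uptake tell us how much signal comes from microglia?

Intraperitoneal toxin reaches the lung too, and cell loss there might alter tracer availability. In young adult C57BL/6 mice of this cross, 50 ng depletes lung interstitial macrophages while sparing microglia, and 500 ng reduces both, plus some lung monocytes. Expect lung loss in yours, and check with 24-hour counts.

Try scanning a 50 ng group, confirming that its microglia survive. That control is tentative, and reduced uptake only at 500 ng would not prove a microglial source. Proceed with both doses, each matched by toxin-treated, receptor-negative littermates.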